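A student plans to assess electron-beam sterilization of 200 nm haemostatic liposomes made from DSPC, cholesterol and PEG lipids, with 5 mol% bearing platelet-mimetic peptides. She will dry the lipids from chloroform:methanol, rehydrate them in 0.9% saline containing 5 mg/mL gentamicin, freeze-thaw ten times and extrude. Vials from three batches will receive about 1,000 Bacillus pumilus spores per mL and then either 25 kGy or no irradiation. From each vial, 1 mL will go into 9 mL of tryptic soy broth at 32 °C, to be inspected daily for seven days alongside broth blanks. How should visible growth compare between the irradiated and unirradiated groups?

A broth sterility test detects survivors only if they can germinate and multiply in the mixture of sample and medium. Anything inhibitory in the product goes into the tube with them, so clear broth means little until that mixture is known to support growth.

Could the liposomes themselves suppress growth? That is unlikely, since DSPC, cholesterol and PEG lipids are not appreciably antibacterial, and the peptides are designed to bind haemostatic targets. The liquid around them is what matters. It contains 5 mg/mL gentamicin, and neither freeze-thawing nor extrusion removes the free drug. Diluting 1 mL into 9 mL leaves about 500 µg/mL, whereas susceptible Bacillus is inhibited by a few µg/mL or less. Even if half the drug stayed trapped in liposomes, there would be roughly a hundredfold excess or more. Dormant spores can survive in the vial, but they become vulnerable as they germinate and grow out.

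**Neither group should show visible growth over the seven days.** Apart from any haze from the liposomes, both should look like the blanks. A dose of 25 kGy would be expected to inactivate this spore load, but with the unirradiated controls also negative, the experiment cannot demonstrate it.

The simplest remedy is to run the spore challenge on liposomes made without gentamicin. Unirradiated samples should then turn turbid within a day or two, while irradiated samples should show no growth. To test the drug-containing product, she should collect the spores on a 0.45 µm membrane, rinse away the antibiotic and culture the membrane, first confirming that this procedure recovers a small inoculum of no more than 100 CFU.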